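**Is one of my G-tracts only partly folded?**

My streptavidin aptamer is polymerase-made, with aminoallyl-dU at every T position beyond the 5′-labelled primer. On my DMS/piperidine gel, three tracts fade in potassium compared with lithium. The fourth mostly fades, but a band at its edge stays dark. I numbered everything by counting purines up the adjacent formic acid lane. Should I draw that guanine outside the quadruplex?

First check that it is a guanine. Aminoallyl-dU (X) produces bands with both DMS and formic acid after piperidine, so an X next to a protected tract can look exactly like this. Your count may also have drifted, by one purine toward the 3′ end for every X you passed.

Relabel the formic acid lane against all A, G and X positions, beginning at a cluster you can identify confidently. The band for position n is n−1 nucleotides long, and gaps belong to C and the primer's ordinary thymines. Then match the lithium DMS lane to G plus X. Appearing in both lanes does not prove that a band is G, so let the sequence decide.

Recalculate protection as 1 − (K/Li), using background-corrected intensities normalised to lane totals. If the dark band falls on X, leave it out, because it does not measure guanine exposure.

Darkness alone won't identify it, as the evidence for X cleavage is sparse and not quantitative. If unsure, remake the aptamer with dTTP and see whether that band drops out of the pattern.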